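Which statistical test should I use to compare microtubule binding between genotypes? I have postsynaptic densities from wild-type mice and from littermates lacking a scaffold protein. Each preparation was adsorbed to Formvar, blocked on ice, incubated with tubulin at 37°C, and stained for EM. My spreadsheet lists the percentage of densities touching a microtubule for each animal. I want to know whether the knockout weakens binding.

Hold off on testing, because those percentages may be inflated. Ice-blocked Formvar can retain microtubules at 37°C, and the resulting accidental contacts could obscure a genotype difference. The bias has no established size that you could subtract. Repeat both genotypes, following the cold block with 10% goat serum plus 1:100 protease inhibitors for 15 minutes at 37°C, before adding tubulin. Warm buffer alone blocks nothing. Since support for this is mostly qualitative, confirm that sample-free grids treated this way retain almost no microtubules. Then compare genotypes using the new counts.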